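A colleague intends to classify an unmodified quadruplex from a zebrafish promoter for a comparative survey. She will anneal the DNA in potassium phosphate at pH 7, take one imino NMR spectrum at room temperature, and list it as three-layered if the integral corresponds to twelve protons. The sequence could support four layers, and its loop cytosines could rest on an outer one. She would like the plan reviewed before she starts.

A quartet can be present without showing imino peaks. This is known near neutral pH for one cytosine-capped, brominated DNA, though not established for natural sequences. She should therefore step her folded sample down to pH 4, with no second anneal, and divide one conformer's fullest Hoogsteen imino area by four times its one-proton area. New aromatic peaks would suggest refolding, so she should then disregard the acidic number. Unchanged spectra justify listing three. Four extra protons, traced by NOEs to a quartet in the same, equally populated fold, mean she should list four.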